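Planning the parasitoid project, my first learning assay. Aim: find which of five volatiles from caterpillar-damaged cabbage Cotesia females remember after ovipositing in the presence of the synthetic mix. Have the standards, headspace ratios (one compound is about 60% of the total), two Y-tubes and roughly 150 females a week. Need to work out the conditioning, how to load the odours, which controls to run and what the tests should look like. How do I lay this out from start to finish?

Start by showing that they learn the full mix. Use mated, honey-fed females, two to five days old, with no plant or oviposition experience. Give each three ovipositions in mix-scented air, about ten minutes apart, using hosts cleaned of frass. Controls get odour and hosts separately, an hour or more apart. Include naive and odour-only groups in this pilot.

Load each compound in paraffin oil on its own filter paper, starting around 10 µl of 0.1 to 1%. Sample the headspace and adjust to the plant's ratios, since volatilities differ.

Test at 24 hours against oil, with filtered, humidified air at about 200 to 300 ml/min per arm and even lighting. Test each female once, blind, allowing five minutes and recording first choice and non-responders. Swap sides and renew papers every five wasps, and clean the glass between odours.

Once that works, test each compound at its mix dose, plus the mix, in paired and unpaired females. Twelve groups of 50 choosers will take five or six weeks, with treatments spread across days and tubes. Memory is the paired versus unpaired difference in a binomial model, and these numbers detect about 25 to 30 percentage points.

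If the major compound wins, retrain with equal emissions to separate abundance from identity. If none works alone, test the mix against versions missing one compound. If several match the mix, they may still be unequally learnt, since a strong stimulus can draw a full response from a weak memory. Try them at a common dose about tenfold below the weakest in the mix. That may be too faint in a Y-tube, so first check that females trained on each alone respond to it.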